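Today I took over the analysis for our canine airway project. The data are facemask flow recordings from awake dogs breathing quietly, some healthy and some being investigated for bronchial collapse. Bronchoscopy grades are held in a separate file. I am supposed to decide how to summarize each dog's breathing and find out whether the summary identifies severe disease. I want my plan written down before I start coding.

A phase of breathing can last a long time while moving almost no air. In severe collapse, a fast initial exhalation can be followed by a feeble tail lasting around three quarters of expiration. My instinct would be to score scooping on the flow-volume loop, but that plot compresses the tail, and flow at half volume may still be near its peak. I will keep everything on a time axis.

First I need trustworthy breath boundaries. I will pick five to ten steady breaths per dog and end expiration only when sustained inspiration starts. A simple zero-crossing rule could trigger on noise and discard the very part I want. I will check the baseline too, because a small offset adds up over a long tail.

Next I will draw flow against time and mark 25% of peak expiratory flow. The interval from the downward crossing after the peak to the end of expiration, divided by expiratory time Te, is my low-flow fraction. It should be small in healthy dogs.

Then I will integrate flow to get the volume still to come out, V(t), and look for an exponential-looking decline. My area percentage is 100 × ∫V(t)dt / (tidal volume × Te). Uniform flow yields 50%, whereas severe cases may sit near 20%.

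As supporting evidence, I will divide peak expiratory flow by peak inspiratory flow. I expect it to rise, despite the usual expectation for obstruction.

Using each dog's medians, I will flag a fraction over 0.14 or an area at or below 31%. Borderline and discordant results get a visual review, and every tail must recur without a leak or pause explaining it.

The evidence for those cutoffs is thin and mostly concerns small, severely affected dogs. I will fix my calls before opening the bronchoscopy grades, and remember that an unflagged dog may still have collapse.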